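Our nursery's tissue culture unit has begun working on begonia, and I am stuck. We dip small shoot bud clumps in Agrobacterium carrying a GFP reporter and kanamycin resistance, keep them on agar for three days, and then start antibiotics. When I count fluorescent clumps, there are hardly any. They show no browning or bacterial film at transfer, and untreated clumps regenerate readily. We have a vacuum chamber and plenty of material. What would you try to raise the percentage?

The common first move would be to nick the buds and use the vacuum chamber. That adds injury while leaving a simpler possibility untested: your clean, healthy tissue may need more time with the bacteria.

Bud clusters of Impatiens walleriana behave this way. They yield little after the standard two or three days and transform well only after six or seven. Scarcely moistened filter paper makes the wait possible by limiting overgrowth for up to ten days. The evidence is modest even for impatiens, and it may not carry over to begonia. Peony prefers about three days, and larch callus can be overrun by four, so test before switching.

1. Prepare uniform clumps about 5 mm across. Allow four dishes of ten for each of five durations: three, five, six, seven and nine days. Keep your present treatment as a control.
2. As a starting recipe, use bacteria at OD600 0.5 in half-strength MS, 30 g/L sucrose and 200 µM acetosyringone, adjusted to pH 5.4. Give a 30-minute soak at room temperature and remove the liquid by pipette.
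3. Replace the agar with filter paper carrying just 40 µL or so of inoculation medium per 100 mm dish. Keep the long treatments this dry, or overgrowth may hide any benefit.
4. Hold the dishes at 24°C without light, and inspect daily for wilting and bacterial spread.
5. As each period ends, move its clumps to your multiplication medium with antibiotics. The impatiens levels are 50 mg/L kanamycin and 250 mg/L carbenicillin, but check begonia's tolerance beforehand.
6. Score all groups on the same day after inoculation for browning, overgrowth and the percentage of inoculated clumps showing GFP.
7. Run the series again, then adopt the briefest period that combines near-peak expression with good regeneration.

Turn to the vacuum if extra days do not help. Before calling any rooted plant a stable line, establish that it fluoresces throughout and carries integrated DNA, and count just one line per clump.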